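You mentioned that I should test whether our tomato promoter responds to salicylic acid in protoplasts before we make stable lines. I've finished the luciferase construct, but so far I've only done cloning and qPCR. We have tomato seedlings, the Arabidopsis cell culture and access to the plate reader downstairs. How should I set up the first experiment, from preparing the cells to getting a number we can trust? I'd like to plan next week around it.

I'd start with the Arabidopsis culture, which gives plenty of uniform cells, and compare salicylic acid (SA) with mock in a dual-luciferase assay. Assuming your construct is firefly, you'll need a 35S-Renilla plasmid for normalization, a promoterless control and ideally a known SA-responsive reporter, such as PR1 or as-1. Prepare clean DNA at about 1 µg/µl this week.

- On Monday, make solutions and practice with a GFP plasmid, using cells three to four days after subculture. Aim for at least 30% fluorescent cells the next morning.
- On Wednesday, digest similarly aged cells in 1% cellulase R-10 and 0.2% Macerozyme in 0.4 M mannitol, 20 mM KCl, 10 mM calcium chloride and 20 mM MES, pH 5.7. Rock gently for about three hours, filter through 70 µm mesh and spin at 100 g. Wash twice in W5, rest on ice for 30 minutes and resuspend in MMg at 500,000 cells/ml. Yoo, Cho and Sheen (2007, Nature Protocols) give the buffer recipes.
- For each of three transfections per construct, mix 200 µl cells with 18 µg reporter and 2 µg Renilla, then 220 µl fresh 40% PEG 4000 in 0.2 M mannitol and 100 mM calcium chloride. After ten minutes, dilute with 900 µl W5, spin and resuspend in WI. Split into three wells and keep humid overnight at 22°C.
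- On Thursday, give each set mock, 50 or 200 µM SA, matching solvent and pH. After six hours, pellet, lyse and read in a solid white plate, including untransfected cells for background.

Use cut tips throughout, because protoplasts burst easily.

Subtract background, divide firefly by Renilla, then divide treated by mock within each transfection. Check raw Renilla too, since toxicity can inflate the ratio. I'd trust a twofold response repeated in three separate preparations.

If mocks are bright and induction is weak, luciferase made overnight may be hiding the response. That can happen with cytokinin reporters but is less certain for SA, so check by comparing a rest of about six hours with overnight.

Otherwise, if the positive control responds but yours doesn't, try 24 hours of SA, then tomato leaf protoplasts, which may supply missing factors. Meanwhile, qPCR on SA-treated tomato seedlings will tell you whether the native gene responds.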